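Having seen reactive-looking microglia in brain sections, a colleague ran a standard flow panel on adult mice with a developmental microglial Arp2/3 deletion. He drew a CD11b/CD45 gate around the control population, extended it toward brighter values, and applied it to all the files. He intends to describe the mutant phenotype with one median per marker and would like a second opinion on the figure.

The gate needs room toward dimmer CD11b. Despite reactive histology, these mutants can retain low CD45 while a subset loses so much CD11b that a control-based gate misses it. A single median also obscures two populations.

Return to all live CD45-positive singlets, remove lymphocytes, monocytes and neutrophils, and examine CD11b down to fluorescence-minus-one background. Where the CD45-low band divides, gate both parts and give each mouse's CD11b-low fraction, with both markers' intensities per gate. Because the supporting evidence is narrow, confirm any loss in sections, identifying parenchymal cells by nuclear PU.1.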